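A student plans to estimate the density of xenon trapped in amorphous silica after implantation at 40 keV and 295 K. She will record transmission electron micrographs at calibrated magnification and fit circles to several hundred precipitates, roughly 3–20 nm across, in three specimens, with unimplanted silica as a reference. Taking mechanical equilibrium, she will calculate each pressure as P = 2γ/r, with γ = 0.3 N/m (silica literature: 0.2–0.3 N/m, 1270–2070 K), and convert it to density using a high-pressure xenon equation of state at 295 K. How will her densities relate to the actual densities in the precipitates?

Some implanted xenon will escape or remain dispersed in the glass, but her calculation never uses the dose, so those losses don't enter it. What matters is whether the xenon that does precipitate reaches the pressure she assigns.

Silica is ordinarily rigid at 295 K and could sustain pressures well above 2γ/r. Under ion bombardment, however, it flows viscously and relaxes stress. Accumulating enough xenon to form these precipitates displaces each matrix atom many times, so approximate equilibrium during growth is reasonable, although some overpressure may remain.

Next, radius becomes pressure through a surface tension borrowed from hot silica, which could be appreciably wrong at room temperature. Her diameters give about 60 MPa at 20 nm and 400 MPa at 3 nm, and any error in γ passes proportionally into those figures. The conversion to density then greatly shrinks it. At ten or more times its critical pressure, xenon is a stiff, liquid-like fluid, rising only from roughly 2.5 to 3.3 g/cm³ over that nearly sevenfold pressure range. Using 0.2 N/m would lower the densities by roughly 6%, while doubling γ would raise them by roughly 10%, somewhat more where the smallest precipitates freeze. The same stiffness cushions residual overpressure, so a seriously wrong density would require a many-fold pressure error.

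Her densities should therefore be reasonable estimates of the actual ones, probably within roughly 10–20%, and much more reliable than her pressures. She should report their sensitivity to γ and use an equation of state that handles freezing near 0.4 GPa.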